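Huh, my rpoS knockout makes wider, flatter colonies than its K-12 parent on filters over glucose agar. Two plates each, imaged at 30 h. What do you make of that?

My best bet is that it's real and the knockout makes less extracellular matrix. RpoS drives csgD expression and hence curli production, and less cohesive colonies tend to spread rather than pile up. That fits best if you grew them at 30°C or below, because most K-12 strains make little curli at 37°C. Cellulose is unlikely to matter, since standard K-12 doesn't make it.

With two plates each, though, plate moisture is a close second, and it would be my first suspect at 37°C. Wetter agar gives wider, flatter colonies, and sparser plates give bigger ones. The third candidate is motility: rpoS mutants often make more flagella, and cells can move on a filter even over 1.5% agar. Suspect this especially if the colonies are lopsided or variable. The fourth is growth itself: rpoS mutants often scavenge scarce nutrients better but survive starvation and acid worse, which could favor the expanding edge over the center.

The quickest test is to put both strains on the same filter. Spot 1 µL of density-matched cultures about 15 mm apart, using three independent cultures per strain on plates poured to the same volume and dried together. Measure diameter and height at 24, 30 and 48 hours. If the difference disappears, it was probably the plates. If both strains follow the same curve of height against diameter, the mutant is just moving along it at a different rate. If it is lower at the same diameter, you have a real shape change.

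Alongside that, spot both on salt-free LB with 40 µg/mL Congo red for three days at 28°C, and on your own medium with the dye at your usual temperature. A red parent and pale mutant under your conditions support the matrix explanation, which a csgA knockout would test directly. If the shape difference holds without a staining difference, delete the flagellin gene fliC in both strains to see whether it depends on flagella, and try stronger buffering to test for acid effects. Either way, complement rpoS to exclude a second mutation.

Before starting, put a drop of 3% hydrogen peroxide on a spare colony of each. The parent should bubble much more vigorously, which is worth confirming because lab K-12 stocks often carry rpoS mutations already.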